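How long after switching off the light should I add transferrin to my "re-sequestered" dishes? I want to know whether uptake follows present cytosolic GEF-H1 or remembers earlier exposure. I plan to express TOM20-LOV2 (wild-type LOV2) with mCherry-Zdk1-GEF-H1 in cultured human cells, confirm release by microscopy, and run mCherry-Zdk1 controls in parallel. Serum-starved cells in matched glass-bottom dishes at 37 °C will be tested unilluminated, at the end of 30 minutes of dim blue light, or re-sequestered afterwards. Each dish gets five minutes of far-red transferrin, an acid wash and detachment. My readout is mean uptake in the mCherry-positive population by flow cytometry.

Wild-type LOV2 returns to its dark state over tens of seconds at 37 °C, so Zdk1 recapture should be largely complete within a few minutes. RhoA activity and contractility need somewhat longer to subside. Ten minutes should allow recapture without waiting out every interesting aftereffect.

Would those dishes then differ from unilluminated ones only in their GEF-H1 history? They have also received blue light, but the mCherry-Zdk1 controls cover that. Dishes and temperature are matched, far-red transferrin needs no blue excitation, and the acid wash removes surface signal throughout.

What about the cells that demonstrate the switch, compared with those that supply the uptake measurement? Microscopy naturally favors cells with crisp mitochondrial localization and obvious release. The cytometer accepts anything mCherry-positive, and mCherry reports the amount of cargo without showing whether there is enough TOM20-LOV2 to hold it. Cells with excess cargo or little anchor will have cytosolic GEF-H1 in all three conditions, however long you wait.

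Could the mean feel that? Such cells would shift the dark baseline and dilute the light response, so re-sequestered dishes might resemble unilluminated ones simply because few cells ever switched. Meanwhile, any incomplete recapture could pass for memory. The Zdk1 controls cannot expose either problem because their free cargo does not activate RhoA. How many cells are affected is unknown, and seeing release alone does not settle it.

Extend the planned microscopy through the full 30 minutes of light and ten minutes of darkness, sampling cells across the mCherry brightness range. If most start sequestered, release and return to baseline, keep your gate. If only dimmer cells do, gate every condition on the corresponding brightness percentiles. If no range does, raise the anchor-to-cargo ratio before measuring uptake.

With that population defined, add transferrin ten minutes after switching off, working under red light. Provided illumination changes uptake, a return to the dark value supports dependence on present cytosolic GEF-H1, while a persisting shift indicates memory lasting at least ten minutes.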